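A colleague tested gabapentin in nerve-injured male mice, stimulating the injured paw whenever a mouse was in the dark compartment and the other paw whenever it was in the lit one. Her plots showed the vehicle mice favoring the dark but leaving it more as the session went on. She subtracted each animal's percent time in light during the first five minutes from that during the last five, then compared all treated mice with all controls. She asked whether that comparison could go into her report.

Yes, it can. A comparison of all treated animals with all controls becomes misleading when it combines the sexes and one sex never develops avoidance under vehicle. That can happen in females on a protocol that works in males, and it dilutes the estimate because those animals have no avoidance for a drug to relieve.

Her mice are all male, and her plots already show the controls moving toward the light. There is a working assay and no second sex to dilute it, so she should keep her analysis.

She should report the mean gabapentin shift minus the mean vehicle shift, with a 95% confidence interval. A negative difference indicates reduced avoidance, and the interval shows how precisely she has measured it. As usual, chamber crossings belong alongside this as a check on sedation, although they can also fall simply because a mouse spends less time in the light. Withdrawal thresholds will help readers judge whether reduced sensitivity could explain the result. Her conclusion should state that it applies to males.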